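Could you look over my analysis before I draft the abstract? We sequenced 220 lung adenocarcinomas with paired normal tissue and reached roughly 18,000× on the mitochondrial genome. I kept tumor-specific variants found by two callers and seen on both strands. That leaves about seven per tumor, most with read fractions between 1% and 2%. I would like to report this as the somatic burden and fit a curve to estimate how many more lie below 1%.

Reporting seven per tumor could overstate the burden severalfold, and the curve might be extrapolating errors. Systematic artifacts persist at any depth. They can fool both callers, appear on both strands and narrowly miss the cutoff in the normal.

First, recount above 5%, requiring less than 1% in the normal, both callers and two supporting reads per strand. Drop positions 513–525 and 3105–3109. This is your reference and your default result.

Next, plot its spectrum by strand and trinucleotide context, keeping the control region apart because its bias reverses. Heavy-strand C>T and light-strand T>C should dominate.

Then plot the 1–2%, 2–3% and 3–5% calls, watching for weaker strand bias and extra transversions, particularly T>G. If T>G forms a fraction p of a bin and r of the reference, at least about (p − r)/(1 − r) is artifact, assuming real mutations share one spectrum.

Go lower only if every added bin matches the reference. Otherwise, call those variants unresolved and drop the curve. Some may be real, which independent, error-corrected libraries could establish.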